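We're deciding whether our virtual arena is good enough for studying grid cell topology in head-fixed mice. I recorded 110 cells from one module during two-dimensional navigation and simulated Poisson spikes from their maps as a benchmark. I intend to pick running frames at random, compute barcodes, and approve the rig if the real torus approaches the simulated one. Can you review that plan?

That test could reject a perfectly good rig. Real grid cells tend to lose their torus in random frames and display it in their most active ones. A plain Poisson benchmark benefits from random frames, likely because its activity peaks are mostly noise.

Base approval on a table with three rows and two columns. The rows are your recording, your benchmark, and an oscillating benchmark. For the last, sum cosines at the peaks of your spike spectra, rectify, scale to unit mean, and multiply every cell's rate by that signal. The columns are 15,000 random running frames and the 15,000 with highest mean activity.

Fill each entry using six principal components, density reduction to 1,200 points, and persistent homology. Look for two H1 bars and one H2 bar that coexist and outlast shuffles, across roughly 20 simulations and draws.

If the recording and oscillating benchmark both recover their tori at high activity, poor random-frame barcodes are no reason to fail the rig. This pattern is known from freely foraging rats, so your table must show whether it holds in virtual reality.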